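A cell biologist naturally assumes that clear buffer merely improves a fluorescence measurement. Yet red light raises the nitric oxide signal of retinal pigment cells when the buffer contains pyruvate, and does nothing detectable when it contains no fuel. The reason is unproven.

Isolated mouse muscle behaves comparably. Stretching it in buffer with glucose and amino acids activates growth signals without measurably increasing protein synthesis. Complete medium permits both, possibly through extra nutrients. In each case, a pared-down bath hides a real capacity.

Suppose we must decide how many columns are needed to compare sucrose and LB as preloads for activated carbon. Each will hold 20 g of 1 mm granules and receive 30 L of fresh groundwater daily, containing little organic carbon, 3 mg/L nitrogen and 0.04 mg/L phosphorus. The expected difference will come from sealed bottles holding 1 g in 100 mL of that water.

The bottle is the pared-down bath, and growth on sucrose is the hidden capacity. Here fuel is plentiful, but the bottle holds only 0.004 mg phosphorus, against roughly 0.26 mg needed for a standard sugar load. LB contains its own. The borrowed difference would therefore probably point the wrong way.

Work instead from cumulative supply. In eight days, each gram in a column meets 30 × 8 ÷ 20 = 12 L, carrying 0.48 mg phosphorus and 36 mg nitrogen, well above the 1.2 mg nitrogen required. Expect sucrose, which remains adsorbed, to beat LB severalfold. Pilot both in small columns at the same flow per gram, loading 10 mg substrate carbon per gram. Count attached cells at the short-lived peak near day eight, and calculate replication from that difference and variance.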